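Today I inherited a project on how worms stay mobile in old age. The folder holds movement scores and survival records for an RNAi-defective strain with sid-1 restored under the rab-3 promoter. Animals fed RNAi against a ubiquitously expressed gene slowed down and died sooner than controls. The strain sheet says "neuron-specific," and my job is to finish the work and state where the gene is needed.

I need to know at what age that label was earned. This promoter can add intestinal expression after roughly five days of adulthood, so my late phenotypes might originate in the gut. The evidence is sparse, which means testing this particular strain. I will image days 1, 5 and 10 with autofluorescence controls and, more decisively, measure gut reporter silencing in old animals beside RNAi-competent and unrescued worms. I will also see whether intestine-only knockdown reproduces the decline. Unless silencing stays neuronal or the gut is independently excluded, my report will name both tissues as candidates.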